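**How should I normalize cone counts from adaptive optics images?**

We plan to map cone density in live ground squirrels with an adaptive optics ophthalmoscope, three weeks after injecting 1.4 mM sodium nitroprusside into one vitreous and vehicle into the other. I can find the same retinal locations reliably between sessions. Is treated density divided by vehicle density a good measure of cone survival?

That ratio could overstate survival, because this dose can also damage the vehicle eye and lower your denominator. Map several locations in both eyes before injection, revisit them, and compute loss = 1 − final density/initial density for each eye. Randomly reserve some squirrels for bilateral vehicle injections. Subtract their mean loss, one value per squirrel, from that of the nitroprusside eyes. Then analyze the partner eyes against those controls as a second outcome. That check matters because the evidence is sparse and concerns retinal layers, so the bias in cone counts is unknown.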